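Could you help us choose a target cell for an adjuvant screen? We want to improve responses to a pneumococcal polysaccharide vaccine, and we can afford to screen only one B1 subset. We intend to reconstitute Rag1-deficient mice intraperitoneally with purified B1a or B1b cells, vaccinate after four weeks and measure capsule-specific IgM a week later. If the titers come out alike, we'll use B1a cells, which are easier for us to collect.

Make the choice conditional on a count of both subsets in each vaccinated mouse. Animals given pure B1a cells can later carry B1b cells as well, in which case similar titers could send you into a screen of the wrong cell. Experience differs from one lab to another, so test for this with your vaccine.

Include unvaccinated recipients in both arms. On the day of the bleed, collect peritoneal lavage, identify B1 cells and set a CD5 boundary with an isotype control. Each subset's number is its fraction of live cells times the total live cells recovered. Compare the balance with your sorted input.

Where both arms remain true to the input, use the titers to choose. Where the B1a arm is mixed, do not switch to B1b cells merely because IgM tracks their numbers, as some might be B1a cells that lost CD5. Try seeding the B1a input with a few congenically marked B1b cells to test for outgrowth, and hold off committing the screen to either subset.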